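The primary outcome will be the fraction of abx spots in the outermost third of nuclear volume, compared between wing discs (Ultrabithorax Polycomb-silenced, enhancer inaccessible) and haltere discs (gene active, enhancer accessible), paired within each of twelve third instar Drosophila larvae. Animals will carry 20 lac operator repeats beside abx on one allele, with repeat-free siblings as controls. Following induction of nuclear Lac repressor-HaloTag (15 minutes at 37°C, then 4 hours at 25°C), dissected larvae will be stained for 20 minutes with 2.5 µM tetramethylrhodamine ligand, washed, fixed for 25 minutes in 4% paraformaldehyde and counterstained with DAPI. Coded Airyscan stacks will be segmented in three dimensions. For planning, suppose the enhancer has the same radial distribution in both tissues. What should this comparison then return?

If the enhancer has the same radial distribution in both tissues, the wing minus haltere difference should average about zero, with individual larvae scattered on either side. The shared fraction need not be one third, since the locus could prefer the same nuclear zone in both discs.

This expectation could fail if Polycomb-silenced chromatin kept the repressor off its operators, so that the spots seen in wing discs were an unrepresentative subset. However, the outcome is a fraction of detected spots, so simply finding fewer would cost precision without shifting it. To create a difference, spots would have to drop below detection preferentially at particular radial positions, and more so in one tissue. That is unlikely here. Lac repressor binds its operator very tightly, and such arrays can be labelled even in heterochromatin. Polycomb domains remain permeable to proteins of this size, nucleosomes transiently expose their DNA, and twenty sites with four hours for expression and binding give ample opportunity for occupancy. A somewhat dimmer spot also keeps the same centre, and so receives the same radial score.

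The straightforward expectation therefore holds. With each larva as one paired replicate, the comparison should return similar outer-third fractions in wing and haltere, and a mean difference across the twelve animals that is within sampling error of zero.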